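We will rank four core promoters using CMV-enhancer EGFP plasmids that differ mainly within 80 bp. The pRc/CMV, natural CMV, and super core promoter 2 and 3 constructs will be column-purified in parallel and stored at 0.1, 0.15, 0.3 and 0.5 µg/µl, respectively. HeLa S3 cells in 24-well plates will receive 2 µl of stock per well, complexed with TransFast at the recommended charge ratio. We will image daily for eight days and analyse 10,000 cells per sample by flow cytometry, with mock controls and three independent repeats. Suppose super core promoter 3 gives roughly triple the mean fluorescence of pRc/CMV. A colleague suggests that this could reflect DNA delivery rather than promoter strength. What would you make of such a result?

A threefold difference would not show that super core promoter 3 is stronger. Your colleague is right, because the wells receive equal volumes of stock and therefore very different amounts of DNA.

At 2 µl per well, the doses are 0.2 µg for pRc/CMV, 0.3 µg for natural CMV, 0.6 µg for super core promoter 2 and 1.0 µg for super core promoter 3. The plasmids are nearly the same size, so the apparent winner gets five times as many copies as pRc/CMV. Keeping the charge ratio constant also gives it five times as much TransFast.

Over this range, more complex usually means more transfected cells and more plasmid per cell, which could easily triple mean fluorescence with identical promoters. Nor can you divide by dose and conclude that super core promoter 3 is weaker, because expression can show thresholds, saturation and toxicity. Three repeats would reproduce the same bias, mock controls only establish background, and gating on EGFP-positive cells leaves the difference in copy number uncorrected.

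Dilute all four stocks to 0.1 µg/µl, confirm their concentrations, and transfect the same mass, such as 0.5 µg, with the same amount of reagent. Include a fixed amount of a red fluorescent reporter plasmid so that you can compare EGFP at matched uptake. An advantage that persists under those conditions, ideally across independent plasmid preparations, can be credited to the core promoter.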